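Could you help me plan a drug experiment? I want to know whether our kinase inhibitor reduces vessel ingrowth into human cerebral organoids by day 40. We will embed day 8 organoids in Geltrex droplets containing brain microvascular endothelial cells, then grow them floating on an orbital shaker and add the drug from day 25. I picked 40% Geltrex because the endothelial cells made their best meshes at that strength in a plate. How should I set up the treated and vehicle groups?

Change the gel to 80% before assigning any groups. Your drug comparison needs intact cultures with vessels in the vehicle arm. Droplets already break easily at 60%, so at 40% you risk mistaking lost gel and cells for inhibition.

Your plate assay will make 80% look poor, but the droplet is only a temporary carrier. As it degrades and the organoid expands, endothelial cells reach the tissue, form networks on its surface and grow inward.

1. On day 8, suspend the cells in cold endothelial medium at 10 million per mL. Mix 5 µL with 20 µL of Geltrex on ice, giving 50,000 cells per organoid.
2. Embed on dimpled Parafilm, set for 30 minutes at 37°C, and rinse gently into anti-adherence-treated six-well plates.
3. Feed one part endothelial medium to seven parts organoid medium, with 50 ng/mL VEGF. Use expansion medium for three static days.
4. Change to the maturation mixture and shake at about 85 rpm, adjusted for your shaker. Feed every three to four days until day 40.
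5. Do this first without drug, alongside 70% and 90% gel, all at 2,000 cells per µL. The evidence for 80% is narrow, and lots vary. Count intact droplets, track their area, and measure CD31 coverage, junction density and free ends. Go softer only if organoid networks are inadequate and softer droplets survive.
6. For the drug experiment, use one lot and one concentration throughout, because denser gel delivers cells later. Randomize wells to drug or vehicle on day 25, and repeat across independent differentiations.
7. Measure ingrowth in coded CD31-stained sections, treating the well as the experimental unit. Report droplet losses for each arm.

This will tell you whether the inhibitor changes endothelial ingrowth. Any claim about perfusion or barrier tightness would need separate functional tests.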